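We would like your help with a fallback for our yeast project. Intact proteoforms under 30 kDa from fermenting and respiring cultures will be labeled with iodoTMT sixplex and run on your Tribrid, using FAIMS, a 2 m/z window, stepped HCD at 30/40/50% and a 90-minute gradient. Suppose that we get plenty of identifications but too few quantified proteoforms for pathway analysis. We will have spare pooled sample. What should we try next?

I would look first at the point where two measurements depend on a single treatment. Whenever one signal is easier to generate than its partner, the treatment can be adequate for the first and too weak for the second. Feeding in more material then repeats the same inefficiency.

Your stepped scan has to produce both sequence fragments and reporter ions. Plentiful identifications would show that proteoforms are reaching the instrument and breaking, so blaming sample complexity could cost you days of fractionation while reporters stay scarce.

In bacterial lysates, intact iodoTMT proteoforms need much harder collisions for reporter release than for sequencing. Your settings may give six channels for only about one in four cysteine-containing identifications, with nothing visibly wrong in the surviving ratios. Giving reporters their own scan roughly doubles the yield, to around 60% completeness. I suspect that yeast behaves similarly, but that needs checking.

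Reinject the spare pool with two MS2 scans on every precursor, CID at 25% normalized energy for sequence and HCD at 80% for reporters, and leave everything else alone. For each method, count the cysteine-containing proteoforms with all six channels. If energy is the limitation, that count should rise even as total identifications fall, and you should then adopt the paired scans.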